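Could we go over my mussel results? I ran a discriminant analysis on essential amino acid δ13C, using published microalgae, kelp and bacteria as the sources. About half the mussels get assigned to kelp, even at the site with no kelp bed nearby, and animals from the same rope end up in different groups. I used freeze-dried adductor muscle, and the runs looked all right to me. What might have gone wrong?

Most likely the published sources don't match your mussels, through laboratory offsets or unrepresentative microalgae. Discriminant analysis forces every animal into a group, so similar mussels near a boundary get split.

First check that both datasets use the same amino acids, corrected for derivative carbon and centred on each sample's own mean. Then plot the mussels over the sources, and in a PCA. One cluster between microalgae and kelp suggests a borderline call or mixed diet. A cluster outside all sources suggests an offset or missing food. If rope-mates separate by run date, recheck that batch's correction.

The best fix is running local seston and kelp alongside a few mussels, then estimating proportions with a mixing model. Failing that, compare sites directly, without treating the assignments as evidence of kelp feeding.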